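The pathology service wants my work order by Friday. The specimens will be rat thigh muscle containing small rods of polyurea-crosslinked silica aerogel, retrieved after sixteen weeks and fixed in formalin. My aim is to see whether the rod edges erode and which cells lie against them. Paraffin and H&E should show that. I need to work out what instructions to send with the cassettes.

If I just write "routine H&E," they may use Superfrost, silane or poly-L-lysine slides. This aerogel sticks poorly to all three and readily lifts out of 5 µm sections early in staining, taking away the very edge I want to examine.

So my order will say, "Mount on egg albumin-coated glass." That coating holds the material through staining and coverslipping, and Newcomers Supply is one source. Embedding can be ordinary, though I will warn them that the rods are hard and an even section may take several tries.

I also want a pilot from a block with rod showing at the face. They should alternate several sections between albumin and their house slides, dry and stain them together, and check for rod before dewaxing and after coverslipping. A rod missing beforehand implicates cutting or transfer. If only albumin holds it, we use albumin; if both do, house slides are fine; if neither does, albumin alone is not enough.

For any stained slide lacking its rod, I will request an albumin recut. Failing that, I will log the rod area and any torn boundary as not assessable.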